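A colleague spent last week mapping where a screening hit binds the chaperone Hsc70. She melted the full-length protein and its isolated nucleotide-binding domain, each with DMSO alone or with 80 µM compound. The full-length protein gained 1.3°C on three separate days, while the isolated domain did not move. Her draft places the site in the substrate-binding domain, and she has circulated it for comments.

The measurements are careful, but the conclusion is premature. Exposed hydrophobic surfaces bind many molecules weakly, so even a detergent can produce this small, repeatable, domain-dependent gain. She should repeat both melts with 80 µM CHAPS in identical buffer and DMSO, subtracting the vehicle value from each. Reports on this control are mixed, and detergents sometimes destabilize proteins, so she must check which way her constructs move, and how far. If CHAPS mimics the hit, the melts cannot establish a site. Any assignment should wait until a separate binding titration plateaus at a plausible stoichiometry.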